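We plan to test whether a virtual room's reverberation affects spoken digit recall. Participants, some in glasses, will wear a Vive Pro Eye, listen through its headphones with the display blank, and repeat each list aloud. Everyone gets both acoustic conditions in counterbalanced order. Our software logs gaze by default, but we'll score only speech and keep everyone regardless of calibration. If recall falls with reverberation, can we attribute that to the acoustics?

Fatigue would be the standard objection, and counterbalancing answers it.

Eyewear inside a close-fitting instrument does give me pause, because it can displace parts and silently spoil a measurement for one subgroup. With this headset, glasses can press the rubber flaps onto the illuminators. That and fog probably cause many calibration failures, which is why gaze studies should lower the flaps and warm the lenses.

To mislead you, though, lost tracking would have to affect the score, the stimulus or who is retained. Your scores are spoken, your stimuli are sounds, and nobody is dropped over calibration. The illuminators may well be covered for some listeners without changing a single answer.

So yes, a reliable drop would support an effect of your acoustic manipulation. Fit the headset as usual and compare the two conditions within participants.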